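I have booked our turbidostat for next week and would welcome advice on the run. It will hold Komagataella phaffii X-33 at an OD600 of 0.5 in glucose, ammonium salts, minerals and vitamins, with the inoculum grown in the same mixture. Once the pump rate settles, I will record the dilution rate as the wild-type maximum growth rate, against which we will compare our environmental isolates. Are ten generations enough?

Ten generations may give a steady reading that is still below the maximum. X-33 is marketed as wild type, yet its His4 has a C557G defect that slows growth in histidine-free medium like yours.

Put 40 mg/L L-histidine in the inoculum culture, vessel and reservoir. At steady OD, calculate µ as flow divided by volume, then double the supplement to confirm that µ stops rising.

Compare your isolates against Y-11430 (CBS7435), however. Supplementation leaves untouched the more than 70 other mutations that came to X-33 from GS115.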